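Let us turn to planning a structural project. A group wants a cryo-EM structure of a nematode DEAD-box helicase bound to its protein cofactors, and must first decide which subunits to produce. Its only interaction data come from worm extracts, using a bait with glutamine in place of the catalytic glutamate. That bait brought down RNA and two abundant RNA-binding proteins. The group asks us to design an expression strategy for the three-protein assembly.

Recheck the subunit list with wild-type bait before expressing anything. The glutamine mutant may grip RNA while shedding a real cofactor, leaving you to build the wrong assembly. Prepare and wash one sample in 1 mM EDTA, adding neither magnesium nor ATP, to try arresting hydrolysis and release. Prepare another with magnesium and ATP or AMP-PNP, because certain cofactors require nucleotide and others leave when it binds. Chelation is only lightly tested, so include plain magnesium for comparison. Then build around partners that exceed the negative control and bind the purified helicase.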